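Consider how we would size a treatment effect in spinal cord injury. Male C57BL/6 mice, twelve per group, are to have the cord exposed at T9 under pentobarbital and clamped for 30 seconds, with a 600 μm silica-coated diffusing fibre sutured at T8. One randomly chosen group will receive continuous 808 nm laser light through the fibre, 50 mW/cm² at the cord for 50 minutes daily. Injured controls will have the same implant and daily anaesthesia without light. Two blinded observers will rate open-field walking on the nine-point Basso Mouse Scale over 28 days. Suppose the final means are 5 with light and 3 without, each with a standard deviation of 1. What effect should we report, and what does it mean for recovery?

Light at 808 nm is non-ionising and weakly absorbed by tissue, and a diffusing fibre spreads it along the cord. To injure the cord, it would chiefly have to deposit heat faster than blood flow and conduction remove it. At 50 mW/cm² over so small an area, we would expect warming of roughly a degree or less. Any damage would also lower the treated scores, so it could not create the advantage we see. Both groups share the implant and anaesthesia.

We therefore report a 2-point improvement on the Basso Mouse Scale at day 28. The standard error is √(1/12 + 1/12), or 0.41, giving a 95% confidence interval of about 1.2 to 2.8 points and a standardised difference of 2. Because the scale is ordinal, we describe what the scores mean. At 3, mice place the paw on its sole or step on its upper surface, whereas at 5 they take frequent or consistent weight-bearing steps on the sole, with limited coordination at best. The light has produced a substantial, though incomplete, recovery of walking.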